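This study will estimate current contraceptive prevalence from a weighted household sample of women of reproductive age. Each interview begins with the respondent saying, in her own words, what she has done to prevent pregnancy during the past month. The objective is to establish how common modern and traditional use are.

Volunteered answers can miss substantial modern use, so interviewers will then describe and ask about every unmentioned method with all respondents. Even implant and injectable reports can double in some places. We will calculate weighted prevalence after prompting minus prevalence before, under two rules. When only a woman's most effective method counts, we expect modern gains to exceed traditional gains. When all her methods count, the gains may be comparable. Because existing evidence is mixed, each site team should test these expectations in a pilot.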